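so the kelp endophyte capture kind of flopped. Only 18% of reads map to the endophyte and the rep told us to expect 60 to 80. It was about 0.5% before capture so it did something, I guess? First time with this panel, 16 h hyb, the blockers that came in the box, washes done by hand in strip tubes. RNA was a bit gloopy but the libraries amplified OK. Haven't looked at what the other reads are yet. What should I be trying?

My best bet is that the washes ran cool, which happens easily by hand in strips. You did get about 36-fold enrichment, though, and 60 to 80% may be optimistic for one round starting from 0.5%.

First, classify about 100,000 of the other reads against kelp nuclear, organelle and rRNA sequences, and BLAST a few dozen leftovers.

A broad mix of kelp transcripts points to washing. Preheat the buffer, keep tubes on the block at the protocol temperature (often 65 C), handle one strip at a time, and move to fresh tubes for the last wash.

Mostly rRNA suggests carryover or baits that catch it, so ask whether rRNA was excluded from the design. If your endophyte is a eukaryote captured from total RNA, rRNA can also make up much of that 18%. This varies between setups, so check those reads too, keeping multimappers. If rRNA dominates, consider rebuilding with poly(A) selection, or kelp-compatible depletion for degraded RNA or a bacterial target.

Also confirm that the blockers match your adapters, since a mismatch lets off-target molecules chain onto captured ones and can mimic poor washing. If the leftovers resemble your endophyte, try looser mapping or a closer reference.

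The gloop is probably kelp polysaccharide. Since the libraries amplified, I'd only re-extract, using CTAB and LiCl, if complexity is poor.

For a rescue, recapture your enriched libraries with properly hot washes and about 8 to 10 PCR cycles. A second round often helps substantially. Check duplicates first, because it can't restore missing molecules, and deeper sequencing may be cheaper at 18% if enough of those reads are coding.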